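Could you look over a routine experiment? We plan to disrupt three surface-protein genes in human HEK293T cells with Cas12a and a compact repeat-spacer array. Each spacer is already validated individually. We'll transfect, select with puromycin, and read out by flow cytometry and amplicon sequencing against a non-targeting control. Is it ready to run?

Weak spacers are the usual concern, but yours are validated. The other thing I notice is that one component is trusted with two jobs, preparing guides and cutting DNA, and such economy needs support from the whole system's performance. In stably transformed rice, compact arrays can edit poorly even from a strong promoter, whereas a dedicated Pol II cassette with ribozymes around every crRNA approaches complete editing. That difference is unexplained and varies among labs, so rice workers should test it.

The concern arises where the compact design's performance in the host is in doubt. You are using mammalian cells, where these arrays are an established, working method. There's no reason to add ribozymes or compare architectures. Go ahead with the array and controls you describe.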